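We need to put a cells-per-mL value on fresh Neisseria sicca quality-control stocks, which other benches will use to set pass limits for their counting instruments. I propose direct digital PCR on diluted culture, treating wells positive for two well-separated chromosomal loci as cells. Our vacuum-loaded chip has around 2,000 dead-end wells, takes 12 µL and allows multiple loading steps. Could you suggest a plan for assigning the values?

A value from a hurried premix could be too low, and every pass limit would inherit the error. PCR reagents lyse N. gonorrhoeae, in my opinion through their high pH, and I wouldn't bet on N. sicca being immune. Cells broken before partitioning may register as free DNA. Speed merely narrows that window.

1. Dilute in fresh medium to roughly 100 colony-forming units per µL and load 2.5 µL alone.
2. Add 8 µL containing 5 µL of 2x master mix, primers, probes, BSA, Tween-20 and extra polymerase.
3. Apply oil immediately, hold at 95°C for 10 minutes, and cycle.
4. Run supernatant (1,000 × g, 15 minutes) as your free-DNA reference.
5. Correct double positives for chance pairing and multiple occupancy, then divide by the milliliters of original stock analyzed.

This works for gonococci, though I can't promise it outperforms quick premixing. Compare both on one stock, in replicate at equal input, with plate counts alongside. Reject premixing if it loses doubles or gains singles. Assign this batch's values from the cells-first runs.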